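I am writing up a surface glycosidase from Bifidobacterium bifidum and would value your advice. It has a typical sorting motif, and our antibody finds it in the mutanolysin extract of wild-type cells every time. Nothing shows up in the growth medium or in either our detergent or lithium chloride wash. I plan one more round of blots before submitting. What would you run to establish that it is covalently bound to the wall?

Put a sorting-motif mutant, or a strain with every sortase deleted, next to your wild type. Repeating the present blots cannot help, because an unanchored protein that is firmly stuck in the wall can behave exactly like yours. Run all fractions from equal amounts of cells and look for glycosidase moving into the mutant's medium or washes. That would support anchoring by sortase, even if plenty stays behind. If it does not move, or you cannot make either strain, claim only tight wall association until you have chemical evidence of the linkage.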